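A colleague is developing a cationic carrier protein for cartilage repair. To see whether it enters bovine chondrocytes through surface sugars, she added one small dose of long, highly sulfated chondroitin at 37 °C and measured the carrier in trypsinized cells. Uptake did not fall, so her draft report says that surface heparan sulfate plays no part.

The conclusion is premature because bound carrier can still enter. Like heparin, this chondroitin can increase uptake when protein outnumbers its binding sites. With heparin the gain can be severalfold, probably through endocytosis of aggregates, although the evidence is thin.

She should divide her dose in µg/mL by the chain mass in kDa to get µM chains, then calculate R, the carriers supplied per chain. Capacity, n, comes from calorimetry or roughly from chain charge magnitude divided by carrier charge. Above all, she needs a dose series running from R well above n down to n/3 and below, where competition should take over. Calculation cannot replace this, since low-dose heparin inhibits some peptides and laboratories disagree.

If any dose enhances, she should compare that unfiltered mixture with carrier alone and a high-dose mixture by light scattering. Aggregate uptake should come with particles, vanish with short chains and become inhibition at 4 °C against a matched cold control. Heparinase treatment would test her actual claim more directly.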